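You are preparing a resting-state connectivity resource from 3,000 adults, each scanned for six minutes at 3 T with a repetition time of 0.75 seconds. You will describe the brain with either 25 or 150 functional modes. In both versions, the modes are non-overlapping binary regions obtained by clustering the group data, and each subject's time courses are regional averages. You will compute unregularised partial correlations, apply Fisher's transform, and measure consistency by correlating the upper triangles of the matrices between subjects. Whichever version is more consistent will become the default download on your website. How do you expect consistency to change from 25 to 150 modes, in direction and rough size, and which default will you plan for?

Six minutes gives us 480 volumes per person, and because BOLD is autocorrelated, perhaps 150 to 300 effectively independent samples. With 25 regions we estimate 300 edges, each conditioned on 23 other signals. With 150 we estimate 11,175, each conditioned on 148. The larger covariance matrix should still invert, barring aggressive filtering, but conditioning consumes much more of our information. Having 3,000 people makes the average consistency precise without improving anyone's matrix.

What we are measuring is roughly the shared variance across edges divided by the total. At 25 regions, sampling variance in Fisher units should be around 0.005. If the shared edge pattern has a standard deviation near 0.13, its variance is 0.017, and allowing 0.004 for individual differences gives consistency around 0.65.

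At 150, even independent volumes would leave sampling variance of about 0.003, and 0.006 to 0.01 is more plausible. Meanwhile, the signal thins out. Each region has only a handful of strong direct partners, so with six times as many candidates, shared variance might fall to 0.002 or 0.003. Including individual differences, we land around 0.2 to 0.3.

Could the way we define regions reverse this? Finer parcels can reveal strong neighbouring and homotopic connections common to everyone, which cushions the fall, but these occupy few entries. Smaller parcels also average fewer voxels and are more sensitive to misalignment. Since our regions are fixed and non-overlapping, there is no subject-level unmixing of overlapping maps to change the comparison. Having more edges steadies the between-subject correlation without raising it, and Fisher's transform barely alters small values.

We should expect consistency to fall by half or somewhat more, from roughly 0.6 at 25 modes to roughly 0.25 at 150, and plan on 25 as the default download. We can be very sure of the direction, though only moderately sure of the size.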